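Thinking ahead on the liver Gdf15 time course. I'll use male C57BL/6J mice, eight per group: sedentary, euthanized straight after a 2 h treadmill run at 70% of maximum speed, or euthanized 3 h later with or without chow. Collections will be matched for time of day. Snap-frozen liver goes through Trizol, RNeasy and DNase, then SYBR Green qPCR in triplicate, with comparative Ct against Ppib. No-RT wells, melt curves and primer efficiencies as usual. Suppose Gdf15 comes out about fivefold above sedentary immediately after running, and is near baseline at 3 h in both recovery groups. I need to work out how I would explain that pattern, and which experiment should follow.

Comparative Ct reports Gdf15 mRNA abundance relative to Ppib, reflecting the balance of transcription and decay. With efficiencies near 100%, fivefold is about 2.3 cycles, well above normal triplicate scatter. Could Ppib be moving instead? It would have to fall by about 80% in two hours and recover within three more, which is implausible for this abundant, stable transcript and would be obvious in the raw Cts. Matched collection times take care of circadian variation.

I would therefore read the pattern as a real, transient induction of liver Gdf15 by running. Falling from fivefold to near baseline in 3 h implies a half-life of roughly an hour or less, reasonable for a stress-response transcript. Because both recovery groups return to baseline, feeding is not required to switch it off, although this one time point cannot show whether chow speeds the decline.

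Candidate drivers are a raised glucagon-to-insulin ratio, fatty acid delivery and hepatic energy stress, possibly acting through ATF4 and CHOP. I can check Atf3, Ddit3 and Trib3 in the existing cDNA.

The next experiment should ask whether this transcript pulse supplies circulating hormone. I'll measure plasma GDF15 at rest and at 0, 1 and 3 h after running, in hepatocyte-specific Gdf15 knockouts and floxed littermates. If plasma GDF15 rises in controls but not in knockouts, hepatocytes are the main source. A preserved rise would point to another tissue.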